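A number built from components that behave differently can stay still while the components move. Today's reading gave an example from fungal culture, where one shape score combines a pellet's roundness with the solidity of its outline. Partly rescued mutants become rounder but more ragged, probably because healthy filaments return in patches. The gain offsets the loss, and the score misses the recovery.

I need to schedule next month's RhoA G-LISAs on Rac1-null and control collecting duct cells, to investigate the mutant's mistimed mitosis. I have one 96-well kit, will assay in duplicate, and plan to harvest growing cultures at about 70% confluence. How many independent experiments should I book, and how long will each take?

My components are cell-cycle phases, summed in the tube. They dilute where the pellet traits oppose, and I can't extract them afterwards. A doubling in 15% of cells would read as 1.15-fold, so I could spend the whole kit on replicates and still call the mutant normal.

Its RhoA excess is known to appear in G2, so the calendar must allow for synchronization. After a pilot, I'll book at least three experiments, each with asynchronous, G1/S and G2 cultures finishing together. Two 16–18 hour blocks in 2 mM thymidine, separated by an 8–9 hour release, need about two days. G2 dishes get 9 µM RO-3306 for the final 16–20 hours. I'll lyse immediately, because released mutants reach mitosis in about 15 minutes.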